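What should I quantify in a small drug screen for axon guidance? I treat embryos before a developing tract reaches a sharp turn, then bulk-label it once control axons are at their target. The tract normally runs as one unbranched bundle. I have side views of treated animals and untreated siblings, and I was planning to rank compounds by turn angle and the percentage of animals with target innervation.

Make thinning after the turn your primary test for stalling. When guidance fails, many axons may stop there while the rest finish normally. Both of your scores would describe the finishers, so you could discard a real hit.

Blind the images, and use controls to fix the turn's landmarks, the edge criteria and how far along you will search. Measure the width across the tract at the turn (W1) and at its widest point afterward (W2). Compare W2/W1 with sibling values in all well-labeled animals, including those with innervated targets. Enter zero when axons reach the turn but none pass, and tally tracts that fall short of it separately. Keep scoring angle, straying and bundling, since a wholly misdirected tract can retain its width.

For each hit, check that the ratio has not dropped merely because W1 grew. Look for tips at the turn, and try a later age if they are scattered. The ratio is not an axon count, and its support comes from one frog choice point, so test its consistency in your own controls.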